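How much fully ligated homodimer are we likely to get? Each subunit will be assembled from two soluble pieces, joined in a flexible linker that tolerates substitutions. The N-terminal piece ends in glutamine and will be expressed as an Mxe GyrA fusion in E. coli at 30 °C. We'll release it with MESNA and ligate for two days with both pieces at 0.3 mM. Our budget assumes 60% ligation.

One residue in this design has three jobs: it must hold during production, let go on demand, and then react with a partner. A component recommended for one job can be poor at the others, and the final yield pays for all of them.

Glutamine is recommended for letting go. Like lysine and arginine, it can do so inside the cell, where 40–50% of the fusion may be hydrolyzed, depending on the site. Its thioester may also ligate at under 10%, although the evidence for that is thin and low concentration may share the blame. Because your dimer needs two successful joins, the efficiency is roughly squared. You have budgeted for 36% and could get under 1%, from a reduced supply of fragment.

I would substitute glycine and keep a second junction in reserve. For all its reputation as a sluggish cleaver, it can come through expression about 90% intact or better, and release well in 200 mM MESNA. Use strongly buffered HEPES, pH 7.4, for at least 12 hours at room temperature. Ligate as near 1 mM as solubility allows, where 40% is a reasonable hope and would give 16% complete dimer.

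Experience elsewhere is mixed, so check for free intein on a thiol-free gel and run a small ligation before revising the budget. Assay the product's function too, since you will have changed its linker.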